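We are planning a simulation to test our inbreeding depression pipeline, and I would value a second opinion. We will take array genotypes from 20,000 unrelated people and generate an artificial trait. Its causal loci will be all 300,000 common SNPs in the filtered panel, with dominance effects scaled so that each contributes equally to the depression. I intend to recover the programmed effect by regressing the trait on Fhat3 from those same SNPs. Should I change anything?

Your choice fits this design. For real traits analysed with human array calls, Fhat3 (F_UNI) gives smaller slopes than F_ROH, the portion of the genome in long homozygous runs. Common-SNP homozygosity outside the runs widens its spread while saying little about the trait. That finding isn't uniform across labs, so on real phenotypes you should check it with separate and joint fits.

In your simulation, however, the common genotyped SNPs are the causal loci. Their homozygosity affects the trait whether or not it lies in a run, and Fhat3 measures it directly. Counting only runs would discard signal.

1. Choose B, the trait reduction under complete inbreeding. For M SNPs, give each heterozygote an advantage over the homozygote midpoint of d = B/[2p(1 − p)M], where p is that SNP's allele frequency.
2. Sum these effects for each person and add independent noise.
3. Run `--ibc` with the same SNPs and frequencies.
4. Regress the trait on Fhat3, repeat with fresh noise, and compare the mean slope with −B.

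Go ahead with Fhat3 as your estimator.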